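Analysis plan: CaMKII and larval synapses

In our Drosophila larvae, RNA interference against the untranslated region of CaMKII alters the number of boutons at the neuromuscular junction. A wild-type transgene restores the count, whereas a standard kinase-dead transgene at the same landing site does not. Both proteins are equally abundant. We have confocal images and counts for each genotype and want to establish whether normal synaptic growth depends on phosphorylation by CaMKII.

Declaring phosphorylation necessary from these counts could mistake a structural defect for a catalytic one. CaMKII also binds synaptic proteins, and an abundant kinase-dead protein may bind them abnormally. A second active-site substitution could do the same.

Our priority is therefore to switch the kinase off from outside its catalytic domain.

1. We will substitute single calmodulin-contact residues in the regulatory segment and select one that blocks activation. Small changes are less likely to disturb other functions.
2. We will add a construct that lacks the kinase domain but retains the whole association domain.
3. We will express all variants at matched levels in depleted larvae and measure basal and calmodulin-stimulated activity.
4. We will tabulate activity against bouton rescue.

One verified inactive variant that rescues will outweigh the failures and argue that phosphorylation is dispensable. Because the calmodulin-contact mutant retains its active site, we will check it for residual activity in larval tissue. If every variant fails, we will describe a catalytic requirement as plausible but unproven, since each change could also impair binding.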